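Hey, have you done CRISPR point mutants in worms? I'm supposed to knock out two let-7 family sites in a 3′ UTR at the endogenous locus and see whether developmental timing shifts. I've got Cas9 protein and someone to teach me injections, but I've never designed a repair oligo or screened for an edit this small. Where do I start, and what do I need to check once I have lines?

I haven't done bench work myself, but I'd start with Cas9 RNPs and a single-stranded repair oligo.

- Choose guides cutting within about 10 bases of each site. One oligo can cover nearby sites; otherwise edit sequentially.
- Use 35-base homology arms, change three or four seed-pairing bases, disrupt the PAM or guide match, and add a restriction site. Avoid creating new miRNA sites.
- Inject about 20 adults with a dpy-10 co-CRISPR marker, screen F1 rollers by PCR and digestion, then sequence homozygous F2s.

Keep two independent lines, ideally single-site mutants too, and outcross twice. Score synchronized animals blind at 20°C for seam cell number, adult alae and vulval bursting, alongside wild type and let-7(n2853). Check target derepression in L4s as well, since timing can stay normal despite lost regulation.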